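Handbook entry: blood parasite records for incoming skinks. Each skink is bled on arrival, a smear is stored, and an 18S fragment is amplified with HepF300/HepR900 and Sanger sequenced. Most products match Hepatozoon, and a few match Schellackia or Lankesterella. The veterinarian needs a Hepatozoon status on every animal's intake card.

1. For Schellackia or Lankesterella reads, enter that genus as present and Hepatozoon as undetermined. Although designed for Hepatozoon, these primers favor those eimeriorinids in mixed infections, so even a clean trace can conceal it.
2. Retest with hemogregarine-specific HEMO primers or melt-curve qPCR, because repeating the original PCR repeats its bias.
3. Examine the smear. Gamonts establish hemogregarine infection, but light infections often show none.
4. Write "not detected" only after a negative independent molecular test.
5. Check the assay with known mixtures, since evidence for the bias is limited.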